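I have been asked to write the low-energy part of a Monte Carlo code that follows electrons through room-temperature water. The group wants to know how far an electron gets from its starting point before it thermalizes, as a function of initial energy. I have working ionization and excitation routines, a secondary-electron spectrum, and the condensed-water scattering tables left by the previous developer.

First I need to know where those tables came from. Amorphous-ice data will do for vibrational losses. Their elastic values, even correctly used with isotropic deflection, turn electrons too slowly for the liquid and can inflate distances severalfold, especially below 20 eV. No single multiplier repairs every energy.

So below 100 eV I will use elastic mean free paths derived from liquid microjets and ab initio calculations, with their matching angular distributions. The conversion is σ_el = 1/(nλ_el), where n = 33.4 nm⁻³. I will draw θ by inverting the cumulative distribution of (dσ/dΩ)sin θ, draw the azimuth uniformly, and confirm that σ_el(1 − ⟨cos θ⟩) returns the liquid momentum-transfer cross section.

A wrong model can pass one benchmark, so I want three: photoinjection distances below 2.5 eV, the radiolysis root-mean-square separation of 7–8 nm at 8–14 eV, and approximate continuous-slowing-down ranges above a few hundred eV. Support for this choice comes from one partly tuned framework, and other labs report mixed results. I must run those checks myself.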